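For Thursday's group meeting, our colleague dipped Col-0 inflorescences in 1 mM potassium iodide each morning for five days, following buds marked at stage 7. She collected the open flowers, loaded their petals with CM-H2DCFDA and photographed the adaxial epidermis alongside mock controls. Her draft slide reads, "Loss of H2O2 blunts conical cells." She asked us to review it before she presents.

The slide claims more than one dye can show. Repeated iodide dosing can increase petal superoxide while lowering H2O2, so either change might blunt the cells. Please split petals from each group between CM-H2DCFDA and the superoxide probe dihydroethidium (40 µM, 30 minutes). Expect treated petals to be brighter with dihydroethidium, and fix its gain on them to avoid saturation. Report each dye relative to mock after subtracting background. Not every lab sees this rise, so test it here. If it appears, write "Blunter cells accompany a shifted balance of reactive oxygen species."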